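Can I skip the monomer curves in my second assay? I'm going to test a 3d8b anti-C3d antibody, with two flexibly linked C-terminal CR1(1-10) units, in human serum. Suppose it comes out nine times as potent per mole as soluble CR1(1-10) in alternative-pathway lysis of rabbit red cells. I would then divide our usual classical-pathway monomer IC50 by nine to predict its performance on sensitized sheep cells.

Keep those curves, because dividing by nine would overstate classical potency. A gain of roughly 6- to 12-fold is typical of these fusions in the human alternative pathway, despite their having only two units. It does not carry into the classical pathway, although they remain potent there. Don't substitute exactly two, either.

Titrate monomer beside fusion on the sheep cells too, with the same serum conditions and intact-protein molarities. Take monomer IC50 divided by fusion IC50 and compare it with your nine. Your first move should be to try each ratio as the expectation for that pathway alone.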